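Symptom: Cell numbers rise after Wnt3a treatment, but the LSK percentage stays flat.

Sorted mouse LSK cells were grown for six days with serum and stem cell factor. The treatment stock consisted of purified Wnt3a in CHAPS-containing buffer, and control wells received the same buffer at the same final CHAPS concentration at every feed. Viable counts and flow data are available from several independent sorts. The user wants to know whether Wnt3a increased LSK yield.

Compare the treated wells directly with their buffer controls. Extra care is needed when a protein arrives on phospholipid/apoA-I nanodisks, because those particles alone can raise total and LSK numbers without detectable β-catenin stabilization, despite HDL's suppressive effects in vivo or under LDL stimulation. This stock contains no disks. Its only vehicle is detergent buffer, which the controls already received, so the existing comparison isolates the added protein.

For each well, multiply the viable cell count by the fraction of viable cells in the LSK gate. Average the replicate wells within each sort, then divide the Wnt3a value by the buffer value. Do this for total cells as well, and use a paired comparison across sorts.

A steady percentage of a larger population means more LSK cells. If the increase holds across sorts, report that Wnt3a raised both total and LSK yield without enriching for the LSK phenotype. No further control arm is needed for that conclusion. Reserve any claim about functional stem cells until the cells have been tested by transplantation.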